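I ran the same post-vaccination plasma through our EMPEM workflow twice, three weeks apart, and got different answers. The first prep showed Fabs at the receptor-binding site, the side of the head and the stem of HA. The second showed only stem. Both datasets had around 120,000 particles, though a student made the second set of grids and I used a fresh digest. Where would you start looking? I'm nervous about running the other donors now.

I'd start with the fresh digest. Losing two specificities while keeping another would fit having less active Fab in the second incubation, so that only the tightest or most abundant binders remained. Run both Fab preps on a gel with and without DTT, looking for a clean band near 50 kDa unreduced, and compare their binding to HA by ELISA or BLI. Leftover IgG can also aggregate trimers and remove them from your fractions. If the new prep is worse, redo it with a short digestion time course and quench the papain with iodoacetamide.

Next, compare the SEC traces and handling. A later complex peak suggests that Fabs were missing before the grids were made. Pooling later fractions or leaving diluted complexes standing can also cost you antibodies. If the HA was a different lot or had been refrozen, check it with a head-specific monoclonal.

The other candidates are staining and classification. Thin stain or mostly end-on views can obscure Fabs, and rare classes can disappear even with 120,000 particles. This is the cheapest thing to check, so do it while the gel runs. Process both datasets identically, look for head Fabs in the 2D classes, and try focused 3D classification around the head. If they turn up, your sample was probably fine. If the stain is poor, remake the grids.

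If that doesn't settle it, complex the old and new Fab side by side with one HA aliquot, and have one person make all the grids. About 0.5 to 1 mg of Fab with 10 to 15 µg of HA overnight is a reasonable start, with staining straight after SEC. If the old Fab is gone, use two independent digests.

I'd hold the other donors until this plasma gives the same answer twice, then include an aliquot in every batch. Meanwhile, treat the missing sites as undetected, since clear Fab density is stronger evidence than its absence.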